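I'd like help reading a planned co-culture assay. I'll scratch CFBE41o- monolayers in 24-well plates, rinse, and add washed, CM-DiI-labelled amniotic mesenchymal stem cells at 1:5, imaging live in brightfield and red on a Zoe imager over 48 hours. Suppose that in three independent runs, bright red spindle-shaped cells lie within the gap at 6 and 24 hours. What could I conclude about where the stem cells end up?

Let's draw the well from the side, with an epithelial sheet, a bare strip, and labelled cells settling from above. To locate those cells, we need red fluorescence to keep identifying them. Membrane dye tracking relies on cells retaining the label and not dividing it away. CM-DiI is well retained in mesenchymal cells, and 24 hours allows perhaps one division, so ours should qualify.

Could we be seeing epithelial cells that picked up dye? Transfer through debris or membrane contact does happen, and cells at a wound edge can elongate. But we washed away free dye, and transfer usually gives faint or patchy staining. To fool us, epithelial cells would have to become brightly labelled, turn spindle-shaped and move into the gap within six hours. CFBE41o- cells mostly advance as a connected sheet, so brightness, shape and timing together strongly favour the stem cells.

Now let's ask what a scratch assay normally assumes. It was developed for cells already attached, which can only enter the gap by crawling. Our added cells arrive in suspension, so some land there directly, and exposed substrate is much easier to grip than the top of an epithelium. At 1:5, that alone could put plenty in the strip. This would matter if we claimed directed migration, but a cell that landed in the gap is still in the gap, and location is what we are asking about.

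So we can conclude that some of the added stem cells attach and spread in the wound area by six hours, and that stem cells are present there at 24 hours, reproducibly across three runs. Live red and brightfield overlays on the Zoe are adequate for that. We would describe them as located in the wound, since showing that they homed there would require tracking their paths from the time they settled.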